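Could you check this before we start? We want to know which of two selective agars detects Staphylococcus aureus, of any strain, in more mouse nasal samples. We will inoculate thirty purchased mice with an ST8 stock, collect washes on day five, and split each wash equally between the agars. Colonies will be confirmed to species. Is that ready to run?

You are identifying bacteria by a label broader than the strain you gave, which lets other populations be counted as yours. Purchased mice may bring their own S. aureus, even ST8, and yield only that. A study of whether the inoculum took would need shipment screening and typing finer than sequence type, or failure could pass for success.

Your question, though, covers any strain, and both agars receive the same wash. Residents may well be there, but they are legitimate targets, offered equally to each medium. Go ahead as written. Confirm the species, compare the paired results, and report them as detection of S. aureus.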